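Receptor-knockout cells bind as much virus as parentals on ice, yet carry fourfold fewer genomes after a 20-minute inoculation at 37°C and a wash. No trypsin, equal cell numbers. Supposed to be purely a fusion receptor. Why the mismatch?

Probably the receptor makes attachment irreversible. On ice, both lines hold virus through attachment factors such as heparan sulfate. At 37°C, particles can detach, and only parentals capture them permanently by fusion. Without trypsin you count surface plus internal genomes, so a pure fusion receptor could give this result.

Alternatively, the receptor contributes to firm binding or uptake only when warm. Equal binding on ice may reflect only tethering, so it does not rule out a role in attachment. Your knockout could also have a clonal defect, which re-expressing the receptor would fail to rescue.

Bind on ice, wash, warm, and measure genomes in cells and supernatant at 0, 10 and 20 minutes. Genomes appearing in the knockout supernatant indicate release, while a falling total suggests degradation. Also repeat the warm inoculation with a fusion inhibitor. If parentals drop to knockout levels, fusion explains the gap. Otherwise, suspect receptor-dependent binding or endocytosis.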